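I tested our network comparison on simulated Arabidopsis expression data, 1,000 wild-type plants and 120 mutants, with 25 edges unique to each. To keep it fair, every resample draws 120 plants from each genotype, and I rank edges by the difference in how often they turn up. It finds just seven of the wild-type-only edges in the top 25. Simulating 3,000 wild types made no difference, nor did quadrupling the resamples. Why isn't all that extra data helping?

Each fit still sees only 120 plants, so its power to detect an edge hasn't changed. A larger pool just supplies different sets of 120, and more resamples only measure the same low frequency more precisely. For wild-type-only edges, matching sizes usually loses more signal than it removes bias.

There is also an asymmetry. Wild-type draws are nearly independent, whereas mutant draws reuse the same plants, so chance mutant edges recur and can outrank real wild-type ones. If you draw without replacement, every mutant resample is identical.

I'd try the following:

1. Check what fills the top 25. If you rank by absolute difference, 50 true edges compete for those places, so score each direction separately.
2. For wild-type-only edges, bootstrap both genotypes at full size, 1,000 and 120 with replacement, and rank by wild-type minus mutant frequency. Around 200 resamples is plenty. Rising recovery confirms that the cap was the problem.
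3. For mutant-only edges, keep drawing 120 wild types without replacement and subtract their frequency from the bootstrapped mutant one. Matching here costs no mutant power, but check whether full-size bootstraps give a cleaner top 25.
4. Test the candidates directly, because unequal draws can make weak shared edges look wild-type-only. Using all plants, regress each target on its candidate parents from either network, with genotype interactions, and rank by the interaction statistic.
5. Run the whole procedure on simulations with identical networks to set a false-positive cutoff.

If recovery stays poor, try a method that estimates the difference directly, such as DCI. Running the interaction tests with the true parents will show roughly the best that 120 mutants allow.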